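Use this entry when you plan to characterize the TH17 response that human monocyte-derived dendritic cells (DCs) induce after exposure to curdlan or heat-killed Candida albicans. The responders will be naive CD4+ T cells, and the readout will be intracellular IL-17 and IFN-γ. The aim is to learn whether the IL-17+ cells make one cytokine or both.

1. Prime DCs for 48 h before adding T cells, with a 3 h arm as a control. This interval decides the majority phenotype: about one IL-17+ cell in five makes IFN-γ after long priming, versus three in four after short priming.
2. Match donors and washes, then co-culture 1:1 for five days, so that handling cannot explain the difference.
3. Add active TGF-β1 at 20 ng/ml to extra 3 h wells before ascribing their co-production to the stimulus. Short-primed DCs deliver too little of this restraint, and supplying it leaves about a fifth co-producing.
4. Add anti-TGF-βRII at 5 µg/ml to extra 48 h wells. This tests the converse, lifting co-producers to about two thirds.
5. Measure active TGF-β with reporter cells, because ELISA after acid treatment also counts the latent form.
6. Record total IL-17+ frequency and the IFN-γ+ fraction within it, since these describe the size and the character of the response.
7. Put the priming time in every conclusion, because the stimulus alone does not specify the outcome.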